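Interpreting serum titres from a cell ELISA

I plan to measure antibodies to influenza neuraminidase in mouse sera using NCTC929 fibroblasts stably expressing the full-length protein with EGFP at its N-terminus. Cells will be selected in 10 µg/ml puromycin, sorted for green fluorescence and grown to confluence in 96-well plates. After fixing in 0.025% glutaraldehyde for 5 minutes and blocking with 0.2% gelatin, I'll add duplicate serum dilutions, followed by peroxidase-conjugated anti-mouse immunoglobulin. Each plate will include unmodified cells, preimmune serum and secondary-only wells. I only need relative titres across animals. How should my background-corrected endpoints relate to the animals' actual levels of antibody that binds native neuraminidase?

The endpoints will be informative if the displayed neuraminidase resembles the native tetramer and the subtracted background is appropriate. The first consideration is whether EGFP disturbs folding or assembly. Neuraminidase is a type II membrane protein, so its N-terminus is cytoplasmic, and the tag sits across the membrane from the stalk and antigenic head. It might reduce surface delivery, but that would affect every serum alike. Distorting the ranking would require a substantial amount of accessible misfolded protein, whereas such protein is mostly retained inside the cell. Green fluorescence does not prove surface display, but this is the sensible end to tag.

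Glutaraldehyde, besides anchoring the cells, modifies lysines and can leave reactive aldehydes. It could therefore erase some epitopes or capture immunoglobulin nonspecifically. However, 0.025% for five minutes is mild, should largely preserve the folded head, and involves no deliberate permeabilisation. Gelatin supplies amines that consume residual aldehydes. To reorder polyclonal sera, fixation would have to remove half or more of the binding in some animals while sparing it in others, which is unlikely under these conditions.

The antigen is also an enzyme, and can strip sialic acid from the cells displaying it. This exposes glycans recognised by natural antibodies, including IgM that an anti-immunoglobulin conjugate can detect. Unmodified cells would not reproduce that background, but preimmune serum on the expressing cells would. Such binding should mainly affect the lowest dilutions, limiting sensitivity for very weak responses while leaving clear immune endpoints largely untouched.

The background-corrected endpoints should therefore rise with the animals' actual levels of antibody to native neuraminidase, preserving their ranking and approximate fold differences. The cutoff should lie above the preimmune signal on expressing cells, after subtraction of each serum's binding to unmodified cells. As in any ELISA, titres reflect avidity as well as concentration, and the plan suits the relative comparison intended.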